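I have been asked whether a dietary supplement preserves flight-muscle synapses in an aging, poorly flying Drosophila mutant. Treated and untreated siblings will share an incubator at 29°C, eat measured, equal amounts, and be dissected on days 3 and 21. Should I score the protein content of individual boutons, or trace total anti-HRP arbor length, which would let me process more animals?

Dietary restriction would be the obvious confound, but intake is matched.

My real concern is that one option lets appearance vouch for competence. Something can look right while a further requirement fails, so counting appearances inflates success. Pancreatic progenitors grown from stem cells do this, sometimes carrying both standard identity markers yet yielding few insulin-making cells.

Here the reassuring appearance is stained membrane. I could credit the supplement for long branches with depleted synapses. Its own effect is unknown, but in such mutants length often holds or rises during decline, and its direction varies with background and perturbation.

I will score boutons, since Synapsin and dPak retention reveals decline far more consistently. I will find them in the HRP channel alone, fix thresholds from young controls, and calculate the percentage carrying each protein. Protection should appear as a smaller fall with age in treated flies, which I will check against flight.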